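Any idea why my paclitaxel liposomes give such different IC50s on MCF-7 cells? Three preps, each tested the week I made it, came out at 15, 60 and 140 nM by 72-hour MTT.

My best bet is that the preps contain different amounts of paclitaxel, especially if you calculate doses from what you weighed in. Ninefold is more than the two- to threefold scatter usual for MTT. In order of likelihood, I'd consider these causes:

- Drug is lost during preparation. Conventional bilayers hold only about 3 mol% paclitaxel, and the excess crystallises and is caught on extrusion membranes or filters. Saturated DSPC with cholesterol may hold far less, probably because it packs so tightly, even when size and zeta potential look normal. Load at 1 to 2 mol% in a fluid lipid such as egg PC or DOPC, with little cholesterol, and dose by measured content.
- Drug crystallises during storage. This can happen within days, so a prep tested on day one may differ from one tested on day five. Look for needles under polarised light, since DLS can miss them, and test at a fixed age, ideally within 24 hours.
- The cells are growing differently. Paclitaxel acts on dividing cells, so crowded or sluggish cultures look resistant. Seed about 3,000 to 5,000 per well, keep the serum lot and passage range constant, and check that controls are still subconfluent at the end.
- The fit is unstable. MCF-7 curves often plateau at 30 to 50% viability, so small changes in the plateau move the 50% crossing a long way. Overlay your three curves and refit with the bottom free. If the midpoints agree, the preps may be fine.

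Do the refit today, then make a fresh batch and sample it after hydration, after final filtration and on dosing day. Spin the stored sample gently to remove crystals, dissolve each sample in methanol and measure by HPLC at 227 nm. That shows where any drug goes, whereas your old preps may have changed since testing.

Run free paclitaxel on every plate too, from frozen DMSO aliquots, expecting an IC50 of roughly 2 to 20 nM. If it shifts along with the liposomes, the assay is responsible. If it holds steady and correcting for drug content doesn't close the gap, compare particle size and drug to lipid ratio, which both affect delivery.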